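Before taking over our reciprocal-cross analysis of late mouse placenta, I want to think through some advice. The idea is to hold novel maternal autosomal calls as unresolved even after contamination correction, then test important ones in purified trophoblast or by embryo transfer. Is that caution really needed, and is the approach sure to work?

Yes, I need it. Bulk maternal correction clears most contamination bias, yet leaves strong maternal signals in some genes expressed by maternal cells at the invasion front. And yes, withholding those calls keeps them from becoming false imprinting claims. It may cost me real genes, since contamination is only the probable explanation. The follow-up experiments are sensible attempts, with no guarantee of settling each case. I'll report the candidates separately, try purified trophoblast or a genetically distinguishable host for those that matter, and promote only genes whose fetal RNA remains biased.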